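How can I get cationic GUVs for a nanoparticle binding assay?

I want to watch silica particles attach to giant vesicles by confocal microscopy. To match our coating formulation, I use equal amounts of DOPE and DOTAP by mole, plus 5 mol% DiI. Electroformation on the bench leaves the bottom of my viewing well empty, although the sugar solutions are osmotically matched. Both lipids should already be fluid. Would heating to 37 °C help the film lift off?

Go colder instead, to about 3 °C. At your loading, DiI is a structural ingredient. Such mixtures are lamellar near 4 °C, can develop links between bilayers by 20 °C, and contain many links and inverted micellar structures at 37 °C. Linked layers probably cannot peel apart, however fluid they are. Plasma treatment and stronger fields do not rescue a warm run.

Spread about 15 µL of 1 mg/mL lipid in chloroform on nitrogen-plasma-cleaned ITO and vacuum-dry for 15 minutes. Add a 1 mm spacer and 150 mM sucrose, then **electroform for three hours with the chamber itself at 3 ± 1 °C**. Over successive cold runs, raise the amplitude above your DOPC value while watching size and yield.

Treat the well with 1 mg/mL avidin for 10 minutes and rinse. Let the vesicles sink through matched glucose for 30 minutes at 20 °C, then image the settled ones at room temperature.

The explanation is inferred, and 3 °C may not be the optimum. A parallel bench run at identical settings will show what cooling does for your batch.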